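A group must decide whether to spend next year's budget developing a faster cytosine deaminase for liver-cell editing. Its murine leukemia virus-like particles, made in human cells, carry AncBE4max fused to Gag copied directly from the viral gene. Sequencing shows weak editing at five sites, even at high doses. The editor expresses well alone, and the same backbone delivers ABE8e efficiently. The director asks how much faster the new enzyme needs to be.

**Can these data set a speed target?**

They cannot. Native Gag codons can limit production of the entire fusion, a shortage that fast ABE8e may conceal.

**What should precede the spending decision?**

Humanize the fusion's Gag codons without changing its protein or the helper. Prepare both versions together, then compare editor-to-p30 ratios by ELISA and editing at matched doses. Cargo may roughly double, although evidence is limited.

**Which outcome would support enzyme development?**

More cargo without more editing would justify examining the deaminase, alongside guide loading, release and repair. If both rise, improve supply first.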